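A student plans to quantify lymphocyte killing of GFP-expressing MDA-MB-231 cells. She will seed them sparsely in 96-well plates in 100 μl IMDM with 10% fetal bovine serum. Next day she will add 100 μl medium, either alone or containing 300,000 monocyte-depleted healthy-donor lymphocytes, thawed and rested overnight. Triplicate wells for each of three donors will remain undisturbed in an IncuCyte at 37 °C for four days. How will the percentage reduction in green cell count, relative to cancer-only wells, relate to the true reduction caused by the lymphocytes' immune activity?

The instrument counts green objects, so I am really looking at how many GFP-containing cancer cells remain distinguishable. That number falls relative to controls when cells die, detach or divide more slowly. What would happen if the lymphocytes were present but immunologically inert?

My first thought is that 300,000 extra cells might starve the targets. IMDM is rich, though, with about 25 mM glucose and 4 mM glutamine, so 200 μl holds about 5 μmol of glucose. Resting lymphocytes are small and metabolically quiet. At a rough 0.1 to 0.3 pmol per cell per day, they would use 0.1 to 0.4 μmol over four days, under a tenth of the supply. Starvation or serious acidification would need much of the population to become activated blasts. Without a mitogen or monocytes, only a minority should respond, and mostly late. The sparse cancer cells add little early demand, so I expect inert lymphocytes to leave their growth nearly unchanged.

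Could the lymphocytes hide the signal? They will clutter the phase image, but they are nearly transparent and only weakly autofluorescent, so a sensible size and intensity threshold should still find the much larger green cells. Dead targets lose soluble GFP once their membranes fail, which causes only a short lag. Merging of neighbouring cells could undercount the controls and understate the effect, but sparse seeding limits this, and the day-four images will show whether it has happened.

I therefore expect the percentage reduction in green count to approximate the true immune-mediated reduction, with no substantial inflation from nutrient competition. She can run it as planned. The figure represents the net loss of cancer cells, combining killing with any cytokine-driven growth arrest, so she should report it that way rather than as the percentage of cells lysed.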